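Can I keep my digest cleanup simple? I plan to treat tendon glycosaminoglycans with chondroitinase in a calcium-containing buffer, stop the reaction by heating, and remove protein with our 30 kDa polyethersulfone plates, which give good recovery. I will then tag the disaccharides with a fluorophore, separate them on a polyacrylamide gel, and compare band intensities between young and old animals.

Yes, you can. Cleanup needs more thought when such digests go to LC-MS on an amide column. There, bench experience is that separation fades relatively quickly without EDTA, and that polyethersulfone plates leach PEG-like polymers into water/acetonitrile, which can suppress electrospray. Your readout is fluorescence in a gel. You have no column for calcium to harm, no LC metal surfaces to bind disaccharides, and no electrospray to suppress. Heat the tendon digests, filter them through the plates you have, and label and run them as planned.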